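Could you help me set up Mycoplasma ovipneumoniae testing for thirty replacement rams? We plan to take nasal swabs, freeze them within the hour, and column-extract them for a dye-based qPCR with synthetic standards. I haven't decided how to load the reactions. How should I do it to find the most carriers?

Decay in transit is the usual worry, but prompt freezing covers that. I would look at everything else entering the reaction with your target, since a sample's own constituents can slow an enzyme that works perfectly on standards. Small solutes in blood plasma do this to a protein-digesting enzyme, which cuts more after they are dialysed away. Your swabs bring mucus and host cells, and columns do not reliably remove the resulting inhibition, so carrier rams could pass as clean.

Diluting your extracts thins out the inhibitors, which can more than repay the loss of target. Run each extract neat and at 1:10, accepting the correct melt peak in either well. Dilution can reveal several times more nasal positives. Even so, it can miss most carriers, so switch to nasopharyngeal swabs if possible, for more target, less background DNA and less inhibition.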